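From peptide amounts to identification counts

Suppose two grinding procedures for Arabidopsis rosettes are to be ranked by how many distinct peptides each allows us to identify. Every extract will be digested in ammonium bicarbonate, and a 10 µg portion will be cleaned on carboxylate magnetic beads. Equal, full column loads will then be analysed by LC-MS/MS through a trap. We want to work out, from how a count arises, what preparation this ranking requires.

Let M be the amount of digest entering clean-up, f the share belonging to one peptide, and r the fraction of that peptide recovered. If a fraction q is injected and the response per unit amount is k, its signal is approximately S = kqrfM. In a simple model, the peptide is counted if S exceeds a threshold and the instrument has time to fragment it.

It follows that raising signal adds identifications only when it carries otherwise missed peptides over that threshold. Signal can rise while the count stays level.

For nanogram Arabidopsis digests run through a trap, counts are sensitive to preparation. Plain bead clean-up (SP2) lowers them, and adding 0.01–0.1% mixed-length polyethylene glycol first raises them beyond those of unprocessed digest.

Here M is 10 µg. At that input, the additive improves signal alone, and plain SP2 is sufficient for identifications. Since the ranking depends only on counts, the extra signal would not serve it. Clean both sets by standard SP2 and rank the grinding procedures by their replicate peptide counts.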